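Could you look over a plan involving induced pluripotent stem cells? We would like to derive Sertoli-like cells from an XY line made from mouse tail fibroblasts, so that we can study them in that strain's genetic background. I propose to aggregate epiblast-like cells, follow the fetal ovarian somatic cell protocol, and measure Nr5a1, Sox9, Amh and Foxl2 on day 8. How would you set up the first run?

The usual approach is to leave the medium alone and trust the Y chromosome, perhaps with extra FGF9. In mouse embryonic stem cells that fails. XY cultures become female-like, and even 100 ng/mL FGF9 makes no notable difference. The WNT inhibitor IWR1 does shift them toward male. Whether induced pluripotent cells respond likewise is an open question, so make your first run a test.

Keep CHIR99021 at 14 μM for two days from aggregation, because Nr5a1 induction depends on that early WNT activation. On day 4, give all aggregates 20 ng/mL BMP4 and 2 ng/mL FGF9. Add 20 μM IWR1 to half and vehicle to the rest. If you can, run XY embryonic stem cells alongside as a reference.

On day 8, count Nr5a1-high, Sox9-high cells and measure Amh and Foxl2 in Nr5a1-positive cells. If nothing shifts, check Nr5a1 induction and the inhibitor dose. If double-positive cells and Amh rise while Foxl2 falls against vehicle, adopt IWR1 for your line, and test function separately before relying on it.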